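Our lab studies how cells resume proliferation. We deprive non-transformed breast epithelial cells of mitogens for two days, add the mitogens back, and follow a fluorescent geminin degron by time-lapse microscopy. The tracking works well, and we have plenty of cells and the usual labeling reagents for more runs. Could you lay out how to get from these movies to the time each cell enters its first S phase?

You need both the reporter's onset and the wait from onset to detectable replication. The degron starts accumulating when APC/C-Cdh1 is inactivated. Cycling cells begin replicating at about that moment, but MCF10A cells coming out of starvation take around an hour longer to show EdU incorporation. Onset alone therefore dates the first S phase too early, even though fluorescent proteins need time to mature. Replication stress may contribute, but the cause is unproven.

1. Fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of each sustained increase. Here a and b describe the baseline, c is the added slope, and t0 is onset. Keep this detector fixed, since changing it changes the delay.
2. Image released wells alongside continuously cycling wells.
3. When many cells are entering S phase, add EdU for 10–15 minutes and fix at once. Link each stained nucleus to its track.
4. Group cells by the interval from onset to fixation. Start with bins of 20–30 minutes, and aim for more than 50 cells in each.
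5. Plot median EdU against that interval for each condition. The delay, d, is where the median moves above that of reporter-low G1 cells and remains there.
6. Confirm that d is close to zero in the cycling wells and similar between replicates. Examine single-cell EdU on a log axis for early starters, remembering that very slow synthesis can be missed.
7. Compute entry time as t0 + d − release time. This uses a population delay, so individual cells will deviate from it.

Until you have calibrated, either assume one hour and say so, or label your uncorrected times as APC/C-Cdh1 inactivation. The hour rests on limited evidence from a single line. Never add it to cycling cells, and measure it afresh for later cycles or a different line, reporter or route into quiescence.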